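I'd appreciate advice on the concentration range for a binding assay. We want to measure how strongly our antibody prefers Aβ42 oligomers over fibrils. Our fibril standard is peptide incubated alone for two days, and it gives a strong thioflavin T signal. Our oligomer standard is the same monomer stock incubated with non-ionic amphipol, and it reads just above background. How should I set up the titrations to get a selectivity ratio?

Verify the oligomer standard before titrating, or your ratio may compare fibrils with fibrils. Starting from monomer, Aβ42 can form plentiful fibrils in amphipol that barely light up, possibly because polymer covers them. Examine both standards and amphipol alone by negative-stain electron microscopy, viewing several fields each. If the oligomer standard contains fibrils, remake it by assembling oligomers in dodecyl phosphocholine, adding amphipol, and then removing detergent with adsorbent beads. Image it again, since both preparations read low. Confirm oligomers by size exclusion chromatography and limited proteolysis, and then titrate.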